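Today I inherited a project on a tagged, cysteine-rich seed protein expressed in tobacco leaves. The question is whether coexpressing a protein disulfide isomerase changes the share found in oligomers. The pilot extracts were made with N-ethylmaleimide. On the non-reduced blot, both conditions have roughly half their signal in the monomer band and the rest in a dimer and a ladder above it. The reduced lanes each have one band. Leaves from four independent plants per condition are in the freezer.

With this much cysteine, I should first ask whether the non-reduced lanes can register a change. They fail when nearly every subunit is already in an oligomer, because further disulfides then move no signal out of the monomer band. That would call for a matched series of reductant doses. My pilot, however, has about half the protein as monomer in both conditions. The fraction has room to move either way, so the ordinary non-reduced and reduced pairing will do.

1. I will extract each plant separately, without reductant and with the same N-ethylmaleimide concentration as the pilot. Blocking free thiols limits disulfide formation during grinding.
2. I will equalize protein concentrations and divide each extract between SDS buffer without reductant and the reducing buffer that already gave one band. All tubes will get the same heating.
3. I will run the two conditions next to each other, with a ladder and an extract lacking the tagged protein. The reduced aliquots will go on a second gel so that reductant cannot diffuse into the others.
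4. I will transfer the whole gels, wells included, to avoid discarding the largest species, and image within the detector's linear range.
5. After subtracting background, I will calculate oligomer/(monomer + dimer + oligomer) for every non-reduced lane.
6. I will confirm that the reduced aliquots have collapsed to monomer, then use them with a total protein stain to compare expression.
7. I will compare the four fractions from each condition, treating the plant as the replicate, and report the difference with its uncertainty.

The result will describe the extracted protein, which may differ from its state in the living leaf. If the fractions come out alike, I can report that I detected no change in the oligomer share, within the precision of these replicates.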